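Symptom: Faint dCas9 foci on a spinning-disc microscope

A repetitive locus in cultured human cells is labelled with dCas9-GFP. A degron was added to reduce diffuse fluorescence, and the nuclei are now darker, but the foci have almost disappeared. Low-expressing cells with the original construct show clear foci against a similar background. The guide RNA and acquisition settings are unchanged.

The likely cause is destruction of bound dCas9. Degradation acts as an extra off-rate, multiplying apparent Kd by 1 + kdeg/koff, the ratio being degradation rate over dissociation rate. Slowly dissociating proteins can therefore occupy far fewer sites at the same free concentration.

Remove the degron and use a weak promoter, choosing the lowest expression at which foci approach their maximum brightness. Longer exposures collect more background too. The size of this effect is uncertain for dCas9, and direct interference is possible, so compare both constructs at matched background.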